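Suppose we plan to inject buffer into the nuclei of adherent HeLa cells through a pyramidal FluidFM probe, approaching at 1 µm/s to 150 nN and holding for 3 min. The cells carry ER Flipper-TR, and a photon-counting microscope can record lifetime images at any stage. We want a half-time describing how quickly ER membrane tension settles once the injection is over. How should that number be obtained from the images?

Start with what each image contains. The photon arrival histogram is the fluorescence decay convolved with the instrument response:

I(t) = IRF ⊗ [A exp(−t/τ_short) + B exp(−t/τ_long)].

Fit this by reconvolution, fixing τ_short within each image, and call the long lifetime L. Obtain L separately for the ER, nuclear envelope and contact site, because a probe loads them differently.

Next, follow the cell's history. It starts at L₀ and has changed by H at the end of the hold, so L_last = L₀ + H. Before the next image, time passes and the probe comes out. Therefore

L_first = L₀ + H + mΔt + W + error,

where m is the slope during the hold, Δt is the interval between the images and W is any change accompanying withdrawal. Subtraction removes both the baseline and the loading response:

S = L_first − L_last = mΔt + W + error.

A relaxation curve starting at retraction assumes that W is not positive. For pyramidal injection into HeLa nuclei at 150 nN, that is wrong: lifetime rises further after withdrawal. The fitted half-time would mix this rise with any later decline.

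The equation tells us what to collect. Keep hold time and retraction speed constant so that cells are comparable. Take a pre-contact image for L₀, repeated images during the hold for m and the noise, and one immediately after withdrawal for S. Acquisitions lasting 18 or 40 seconds capture the rise. Its duration is unsettled, so continue imaging afterwards.

For each cell and region, compare S − mΔt with the noise during the hold. Where L was already climbing, also record cells left indented for the same total time. An upward step beyond trend and noise must not be fitted as relaxation.

Finally, choose a probe without the positive W. With a sharpened cylinder, such as one with a 1 µm aperture and 50° bevel, lifetime stays level or falls slightly on withdrawal. The price is greater nuclear deformation and puncture at lower force. Measure the half-time with that cylinder or, if the injection requires a pyramid, run a cylinder of similar stiffness beside it.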